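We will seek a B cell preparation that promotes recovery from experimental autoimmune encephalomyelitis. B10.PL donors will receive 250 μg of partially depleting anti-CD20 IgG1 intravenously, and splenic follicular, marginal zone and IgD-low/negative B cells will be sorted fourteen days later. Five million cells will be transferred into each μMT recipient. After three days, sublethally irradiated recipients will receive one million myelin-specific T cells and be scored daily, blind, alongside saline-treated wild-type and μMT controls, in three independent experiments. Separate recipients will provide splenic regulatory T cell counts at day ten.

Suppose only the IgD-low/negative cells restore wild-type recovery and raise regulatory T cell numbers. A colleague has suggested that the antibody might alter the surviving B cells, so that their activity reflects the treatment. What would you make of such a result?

Let's put our aim on the board first: we want a preparation that promotes recovery. Sorting and transfer are usually interpreted as testing normal subsets from untreated animals, whereas our cells have survived two weeks of antibody exposure in a depleted spleen. Our colleague's mechanism is reasonable, since CD20 engagement and increased availability of the survival factor BAFF could change the survivors, including their surface markers.

How much would that change our answer? All three fractions come from the same treated donors, and only one works, so exposure alone isn't sufficient. The antibody could still affect that fraction selectively, or simply enrich cells that were already regulatory. Either way, the preparation works, because donor treatment is part of how we make it. The distinction matters only if we claim that the same cells have this activity in untreated mice.

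We should also consider antibody carried over on the cells. At roughly 100,000 molecules per cell, five million cells would bring about 0.1 µg, some two thousand times less than the donor dose, into recipients with no mature B cells of their own to deplete. That is an unlikely explanation for recovery confined to one fraction. Coating might shorten the survival of some transferred cells, so we shouldn't declare normal follicular or marginal zone cells inactive, but it wouldn't undo the positive result.

We would take the result as good evidence that IgD-low/negative B cells from anti-CD20-treated donors restore recovery in μMT recipients, which is what we set out to find. The rise in regulatory T cells suggests a mechanism, although showing that recovery depends on them would require depleting them. We should take this preparation forward and describe it with its donor treatment. Comparing it with the same fraction from untreated or isotype-treated donors would answer our colleague's separate question about whether the activity is natural or induced.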